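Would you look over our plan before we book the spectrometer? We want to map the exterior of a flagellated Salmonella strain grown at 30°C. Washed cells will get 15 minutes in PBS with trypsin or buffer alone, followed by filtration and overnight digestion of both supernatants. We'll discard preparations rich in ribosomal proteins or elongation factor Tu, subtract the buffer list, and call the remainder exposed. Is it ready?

Burst cells are the obvious objection, and your marker screen already addresses them.

I am less comfortable with the subtraction. It works only if the unwanted material is equally detectable on both sides. When the treatment changes how much of that material is shed or collected, some remains after subtraction and gets credited to the thing you meant to measure.

In your case, soluble exported proteins can survive the subtraction. FlgM is likely to show up with trypsin and scarcely at all with buffer, despite the overnight digest. The mechanism is unsettled, but FlgM can be strong where lysis is slight, so your screen won't exclude it. Your map would gain proteins that may not belong there.

Book the time, but change the analysis, because being found only with trypsin doesn't make a protein exposed. Assign each hit to an anchored, secreted or cytoplasmic class before any subtraction. Build the map from the anchored class, and put trypsin-only secreted proteins in their own table, headed "protease-dependent recovery".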